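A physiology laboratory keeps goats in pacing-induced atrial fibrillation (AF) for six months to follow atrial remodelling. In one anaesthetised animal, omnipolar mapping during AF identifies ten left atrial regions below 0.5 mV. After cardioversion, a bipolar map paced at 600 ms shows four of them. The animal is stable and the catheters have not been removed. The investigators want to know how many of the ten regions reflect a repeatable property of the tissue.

Atrial muscle can produce normal voltage when activated slowly, yet conduct poorly and produce low voltage at rates approaching AF.

**Question 1. What can be concluded about the six missing regions?**

They are indeterminate. The reference removed both the disorganised rhythm and the high rate, so artefacts and rate-dependent regions would vanish alike. In human persistent AF, expect something like nine out of ten such regions to return under rapid pacing. That proportion is not established for goats, so the investigators must test it directly.

**Question 2. What should they measure next?**

They should make a complete bipolar map at 250 ms, reusing the slow map's catheter, settings and stimulation site. This order is sensible because fast stimulation may trigger AF again. Only beats with 1:1 capture count, and falling arterial pressure calls for a pause. If the goat cannot sustain 250 ms, they should note its fastest tolerated interval and analyse it apart from the others. All maps need comparable density, with points paired within 3 mm along the surface. The same limits apply to each, with low voltage below 0.5 mV and very low voltage below 0.2 mV, although these human cutoffs deserve checking in healthy goats.

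**Question 3. How should they score and verify the result?**

The four regions present at 600 ms are fixed. Any of the other six that appear at 250 ms are functional, and the remainder are unconfirmed. If k return, the reproduced fraction is (4 + k) / 10, reported alongside the three counts.

Paired AF voltages should resemble the fast values more than the slow ones. The investigators should also alter the overlap needed for a match, stimulate from another site to expose direction effects, and look for exaggerated conduction slowing in functional regions. Showing fibrosis would require histology, and reproducibility says nothing certain about the value of ablation.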